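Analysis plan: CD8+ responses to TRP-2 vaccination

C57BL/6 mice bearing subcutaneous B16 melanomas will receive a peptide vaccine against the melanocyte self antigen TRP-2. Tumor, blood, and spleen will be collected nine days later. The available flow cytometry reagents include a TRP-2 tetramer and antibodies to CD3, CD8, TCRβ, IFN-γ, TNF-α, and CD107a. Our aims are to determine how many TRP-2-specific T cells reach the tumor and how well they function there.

Tetramer binding and peptide-induced IFN-γ production have different detection thresholds. Recently primed, self-reactive T cells in tumors may have too few receptors, or too little affinity, to retain tetramer, yet still respond to hours of abundant peptide. Staining failures can outnumber cytokine failures, so we will not use the tetramer count as the denominator of a functional fraction.

1. We will draw blood, perfuse, harvest tissues, and divide every sample between the assays.
2. One aliquot will receive tetramer without stimulation. The other will receive 1 µg/mL peptide for five hours, with CD107a antibody from the start and brefeldin A after one hour. Gates will include CD3-low and CD8-low events, because responders downregulate both markers.
3. We will subtract control-tetramer and no-peptide backgrounds and plot both frequencies together. Relative detection will be the tetramer-positive percentage divided by the IFN-γ-positive percentage. Values below one in tumor but near one in blood will suggest tumor-specific undercounting.
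4. We will test tenfold peptide dilutions, confirm a plateau, and divide each response by that sample's top-dose response. Lower normalized tumor responses at intermediate doses will indicate reduced functional avidity.
5. Within IFN-γ-positive cells, we will compare IFN-γ intensity, TNF-α coproduction, and CD107a exposure across tissues. Spleen is included because blood cells may also be impaired. These measures and the titration are our functional endpoints, since even a feeble producer scores as positive.
6. We will digest spleen as we do tumor to expose processing artifacts, and measure surface TCR on unstimulated cells. The assay gap alone cannot separate low density from low affinity.

Evidence for this undercounting is narrow, and its mechanism is inferred. We will therefore estimate the gap in our own mice without applying a correction factor. High-affinity receptors or prolonged exhaustion could reverse it, and neither count will be reported as the true total.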